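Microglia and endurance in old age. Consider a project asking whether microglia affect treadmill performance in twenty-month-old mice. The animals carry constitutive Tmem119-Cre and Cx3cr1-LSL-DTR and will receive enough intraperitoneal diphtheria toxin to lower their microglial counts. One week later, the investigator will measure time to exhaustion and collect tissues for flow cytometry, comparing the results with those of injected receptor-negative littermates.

A quick reading would credit any lost endurance to microglia, although the mice may have lost lung cells as well. In young adult C57BL/6 mice of this cross, lung interstitial macrophages are depleted by 50 ng, which spares microglia. The 500 ng dose that reduces microglia also takes interstitial macrophages and some lung monocytes. Expect this in old animals, but check it.

Add a 50 ng cohort with its own injected littermates. Sample lungs from every group at 24 hours, distinguishing interstitial macrophages (CD11b-positive, CD64-positive) from monocytes (CD64-negative) and alveolar macrophages (CD11c-high). Waiting for the treadmill test could hide the loss, since young lungs refill by day 7 after 50 ng. Check microglia on day 3 and at testing to confirm that only the higher dose reduces them.

Poor endurance in low-dose mice with intact microglia, but not their littermates, shows that microglial loss is unnecessary. The comparison is not a proven control, however, and impairment at the high dose alone leaves monocyte loss and longer lung depletion in play. Run both doses, and report the lung counts beside the treadmill times.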